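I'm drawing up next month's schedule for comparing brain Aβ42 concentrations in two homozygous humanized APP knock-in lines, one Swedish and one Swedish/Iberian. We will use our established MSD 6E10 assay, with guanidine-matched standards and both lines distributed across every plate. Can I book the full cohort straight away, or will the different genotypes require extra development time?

Guanidine interference is what usually delays such work, but your standards already match the samples. Comparing mutant lines by immunoassay does raise the possibility that a changed residue alters recognition, making amounts uncertain and kit performance hard to foresee. Arctic is the cautionary example: it lies inside the 4G8 epitope, yet that panel is tentatively rated above 6E10 for sensitivity in young homozygous brain.

For that complication to arise, the measured peptide must itself be changed. Swedish lies just before the start of Aβ, and Iberian lies beyond the end of Aβ42. Both affect cleavage, but your two lines release identical Aβ42, the same as the human calibrator. Book the full cohort with your usual kit and standards.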